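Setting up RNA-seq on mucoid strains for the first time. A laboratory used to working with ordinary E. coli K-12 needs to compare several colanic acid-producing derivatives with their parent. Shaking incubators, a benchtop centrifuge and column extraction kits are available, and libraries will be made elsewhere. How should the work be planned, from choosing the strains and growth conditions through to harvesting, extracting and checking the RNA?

Compare isogenic derivatives with their parent, using four independent cultures each. Choose them by genotype or wza qPCR, since mucoidy ranks expression poorly. A mucoid derivative with wcaJ deleted helps separate regulation from the burden of making polymer. Streak freshly, since suppressors arise readily.

Grow everything in one medium at 30°C and harvest at OD600 0.4, before slime builds up. Pilot the harvest and extraction on every strain, since even barely mucoid ones can carry anchored capsule and resist pelleting.

Mix 1 ml of culture immediately with two volumes of RNAprotect, wait five minutes, then spin at 10,000 × g for 10 minutes. If any supernatant stays cloudy, spin all samples harder and longer. Lyse with lysozyme and proteinase K, load columns lightly and treat with DNase. If columns clog, extract with TRIzol first. Randomize extraction batches.

Aim for RIN above 8, A260/230 near 2 and a negative no-RT PCR. Quantify fluorometrically, and request bacterial rRNA depletion, stranded libraries and 10 million reads per sample.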